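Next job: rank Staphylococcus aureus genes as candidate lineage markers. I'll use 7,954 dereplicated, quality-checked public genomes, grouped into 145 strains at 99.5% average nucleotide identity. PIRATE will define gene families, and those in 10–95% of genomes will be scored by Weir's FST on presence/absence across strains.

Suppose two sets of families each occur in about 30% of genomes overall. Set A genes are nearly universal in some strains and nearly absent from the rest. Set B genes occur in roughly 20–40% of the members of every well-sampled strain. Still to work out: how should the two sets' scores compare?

Let's follow a gene from assembly to score. It becomes a family assignment, then a presence call, then a frequency within each strain. FST asks what share of the total variation lies between strains. At 30% prevalence, both sets have a total variance of about 0.21. For A, nearly all of that lies between strains. For B, frequencies of 20–40% imply a standard deviation of roughly 0.06, so the between-strain share is about 0.004/0.21, or 0.02.

Could the statistic and gene frequencies create that split by themselves? The frequencies are matched, so only the allocation among strains differs. Tiny strains can look fixed by chance, but they hold few of the genomes and Weir's estimator corrects for sample size. If we shuffled strain labels, both sets would fall to about zero.

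We could also lose genes at contig breaks or through family splitting. That would trim A's scores, but closing the gap would take wholesale miscalling, contrary to the stated patterns.

So we should expect A to score far above B, at roughly 0.9–1 against 0–0.05, with slightly negative estimates possible for B. Set A supplies the candidate lineage markers, although a given gene may mark several strains.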